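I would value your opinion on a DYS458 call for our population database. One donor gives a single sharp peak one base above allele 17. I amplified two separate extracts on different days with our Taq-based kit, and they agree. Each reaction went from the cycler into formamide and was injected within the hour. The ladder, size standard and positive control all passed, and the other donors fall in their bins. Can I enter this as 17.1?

Yes, handle it as an ordinary microvariant. A clean peak one base too long deserves suspicion when PCR product has waited with active Taq, for days in a refrigerator or around a day on the bench. The enzyme can then add a second untemplated base after the normal A, and the longer product can eventually replace the real allele. Prompt freezing, EDTA or formamide prevents that.

Both of your reactions went directly into formamide and were run within the hour. They are already fresh reference traces, so there was no storage period in which that shift could develop. You do not need a storage experiment or a change to the PCR.

1. Measure the peak's offset from allele 17 in the ladder from each run, and confirm that it is one base within your validated sizing tolerance.
2. Record the second extraction and amplification as your independent confirmation.
3. Enter 17.1 under your usual rules for off-ladder alleles, and archive both traces.

Sequence it only if the database requires that or you want the underlying repeat structure.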